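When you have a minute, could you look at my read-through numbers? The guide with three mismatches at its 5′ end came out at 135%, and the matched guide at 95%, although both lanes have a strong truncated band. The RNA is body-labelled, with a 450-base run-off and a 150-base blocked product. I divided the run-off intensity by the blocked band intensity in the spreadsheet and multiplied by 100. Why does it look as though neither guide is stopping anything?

Both guides are blocking, and your read-through is about 31% for the mismatched guide and 24% for the matched one. The spreadsheet needs two corrections.

1. Correct for length. A body-labelled 450-base RNA carries about three times as much label as a 150-base RNA, so divide the run-off intensity by three. Your ratios of 1.35 and 0.95 become molar ratios of 0.45 and 0.32.

2. Divide by the total. Read-through is run-off as a fraction of run-off plus blocked product, so it cannot exceed 100%. That gives 0.45/1.45 and 0.32/1.32.

With background-subtracted run-off in A2 and blocked intensity in B2, use =100*(A2/450)/(A2/450+B2/150). For final figures, replace the lengths with the number of labelled nucleotides in each transcript, such as the U count for labelled UTP.

Blocking of roughly 69% and 76% makes sense, because 5′ mismatches lie far from the PAM and usually still allow dCas9 to bind. If your guides pair with the template strand, expect the mismatched one to leak more, since polymerase meets its unpaired end first and can probably peel it away more easily. Still, I'd want three independent reactions before trusting that difference. Check that the bands aren't saturated, and include a no-guide lane to reveal any natural pause near 150 bases.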